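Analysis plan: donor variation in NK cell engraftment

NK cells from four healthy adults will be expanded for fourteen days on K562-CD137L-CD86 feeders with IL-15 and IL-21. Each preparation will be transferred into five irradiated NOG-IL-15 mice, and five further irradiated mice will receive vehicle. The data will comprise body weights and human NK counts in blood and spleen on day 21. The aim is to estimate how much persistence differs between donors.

All preparations will be washed on culture day 11 and held without cytokines for the remaining three days. Supplementing until harvest causes weight loss 24–48 hours after transfer, which is worsened by irradiation and is drastic with certain donors. Any resulting removals would fall unevenly across donors and distort the day 21 comparison. Resting prevents the loss, and the cells persist at least as well at three weeks.

Mice will receive 0.9 Gy four days before a single intravenous dose of ten million cells. They will be weighed before injection and daily for at least three days, under approved humane endpoints. Percentage change will be calculated as 100 × (current weight − baseline weight) / baseline weight. Each animal's lowest value will be the tolerability measure. NK counts will be summarized by donor and tissue.

Because protection has not been shown for every donor, any remaining loss will be compared with the vehicle group. A similar decline will prompt a review of irradiation and handling. A decline confined to cell recipients will prompt us to try a longer rest or a replacement donor.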